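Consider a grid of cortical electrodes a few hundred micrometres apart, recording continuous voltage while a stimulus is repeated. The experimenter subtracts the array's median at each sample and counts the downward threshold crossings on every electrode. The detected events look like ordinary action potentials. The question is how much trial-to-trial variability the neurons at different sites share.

Correlating these counts immediately could overstate shared firing. Each voltage sums spikes and background, and the median removes only array-wide background. The remainder can trigger electrodes together. With artifact fraction c and Poisson-like counts, r_observed ≈ c + (1 − c)r_true, however normal the waveforms.

We therefore need uncorrelated background before thresholding. For background covariance C = EΛEᵀ, choosing W = E(Λ + εI)^(−1/2)Eᵀ with small ε gives WCWᵀ ≈ I. Estimate C excluding events beyond 3σ in a preliminary whitening, apply W to all voltages, then threshold. Evidence is limited, so check that submillisecond coincidences approach chance.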